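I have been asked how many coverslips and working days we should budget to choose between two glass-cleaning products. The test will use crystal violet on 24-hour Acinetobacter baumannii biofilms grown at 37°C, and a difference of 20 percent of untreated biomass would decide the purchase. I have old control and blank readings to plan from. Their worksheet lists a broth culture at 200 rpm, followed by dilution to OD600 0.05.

First I need to take the starter off the shaker, because the budget depends on the untreated signal. Static starters give far heavier films on glass, even after dilution to the same density. Planning from the old readings could commit us to chasing an unnecessarily small absorbance difference.

I will leave fresh colonies in low-salt LB at 37°C for about 24 hours, keeping tubes and volumes identical, then mix and dilute immediately to 0.05. At least three independent cultures will go through the coverslip assay beside shaken ones of equal age. The ratio of blank-corrected signals will give our gain, which is too uncertain to guess.

From the static cultures I will take the corrected mean M and the between-culture standard deviation s. Our target difference is 0.2M. For 80 percent power at a two-sided 5 percent level, I need roughly 16 × (s/0.2M)² cultures per product, with 0.2M as the whole denominator. A heavier film only saves work if relative scatter falls, and a small pilot estimates scatter poorly, so I will add a margin. Both products will be tested with static starters.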